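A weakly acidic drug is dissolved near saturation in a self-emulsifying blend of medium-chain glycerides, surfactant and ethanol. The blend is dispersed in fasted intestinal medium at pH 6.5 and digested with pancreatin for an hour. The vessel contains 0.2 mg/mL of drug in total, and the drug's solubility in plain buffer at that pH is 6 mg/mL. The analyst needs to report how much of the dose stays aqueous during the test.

Use routine sampling. An early trough arises when a poorly soluble drug depends on the formulation to stay dispersed, and digestion briefly sends it into dense oil and precipitate. Here, buffer alone could dissolve thirty times the dose.

1. Sample after dispersion and at 60 minutes, because no dip from lost solubilising capacity is expected between them.
2. Inhibit lipase in the digest and centrifuge both samples identically, so that they are comparable.
3. Report 100 × aqueous concentration / total concentration, using uncentrifuged aliquots from the same times to account for dilution.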